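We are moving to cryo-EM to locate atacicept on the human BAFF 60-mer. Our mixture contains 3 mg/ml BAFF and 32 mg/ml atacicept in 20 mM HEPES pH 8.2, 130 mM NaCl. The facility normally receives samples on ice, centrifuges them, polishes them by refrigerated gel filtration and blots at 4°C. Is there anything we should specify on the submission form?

Write "Keep the pellet and dissolve it at room temperature." Chilling drops almost all of this complex out of solution, so their standard service would leave you imaging free atacicept. What looks like hopelessly crosslinked material should become intact, coated 60-mers once warmed in your buffer. Have them confirm clearing on a small portion, then run the redissolved pellet through gel filtration at room temperature. The early fractions and blotting chamber should stay at room temperature too. Behavior during vitrification is not established, so screen a grid before collecting data.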